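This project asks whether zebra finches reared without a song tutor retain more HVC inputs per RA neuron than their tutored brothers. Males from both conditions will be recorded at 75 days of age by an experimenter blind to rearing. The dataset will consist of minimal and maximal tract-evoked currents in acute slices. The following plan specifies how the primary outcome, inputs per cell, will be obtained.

A maximal evoked current includes only axons left intact between electrode and neuron. Straight parasagittal sections can lose these despite the two nuclei having similar lateral positions.

All hemispheres will consequently be mounted dorsal side down on a 26° slope and sectioned at 300 µm. Since evidence for that value is slight, preliminary birds will supply one level and one sloped hemisphere each. We will adopt the slope if maxima rise while single-fiber amplitudes stay comparable. Otherwise we will revisit its direction and steepness. One geometry will then serve both rearing conditions.

In the section with the most RA and afferent fibers, we will stimulate 1 mm dorsal to the nucleus, recording at −70 mV under blockade of fast inhibition. Unitary amplitudes will come from successes at 25–75% failures, and maxima must remain unchanged at triple intensity.

The outcome is each maximum divided by its rearing group's mean unitary amplitude, checked against the inverse mean within-cell unitary-to-maximal ratio. It presumes linear summation and represents a floor on true convergence.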